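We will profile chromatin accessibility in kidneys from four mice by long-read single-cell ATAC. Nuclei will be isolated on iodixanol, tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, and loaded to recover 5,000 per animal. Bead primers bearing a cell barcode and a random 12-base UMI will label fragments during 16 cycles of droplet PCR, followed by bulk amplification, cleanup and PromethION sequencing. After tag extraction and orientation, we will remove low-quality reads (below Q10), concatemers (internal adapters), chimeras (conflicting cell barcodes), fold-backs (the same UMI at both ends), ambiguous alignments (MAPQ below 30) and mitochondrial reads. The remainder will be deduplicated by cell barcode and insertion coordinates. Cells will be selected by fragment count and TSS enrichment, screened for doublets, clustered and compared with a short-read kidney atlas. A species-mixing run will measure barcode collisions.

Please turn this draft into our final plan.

Most of this draft holds together. Fresh bead primers can give copies of one fragment different UMIs over 16 cycles, but deduplicating by cell barcode and coordinates avoids inflated counts. Kidney's heavy mitochondrial load is addressed by iodixanol and the read filter, while species mixing and doublet screening cover shared barcodes. Using a single adapter suppresses amplification of short fragments, which suits long reads, although TSS enrichment may look lower than in the atlas.

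The fold-back rule is the step I would question. It assumes that a sound molecule always receives independent UMIs at its two ends. With Read 1 adapters on both sides, however, the ends of each single strand are complementary and can pair into a panhandle. If the 3′ end stops at the adapter while the 5′ end already carries a bead primer, polymerase can extend it and copy that strand's own UMI and barcode. The product has matching UMIs around a perfectly good genomic insert.

I am unsure how common these molecules will be, because later priming can replace the copied UMI. The risk is that the filter silently discards valid reads, possibly with a length bias, and pushes sparsely covered cells below the selection threshold. Species mixing would not reveal that loss. Fortunately, the reads themselves distinguish the cases: a true fold-back covers the same genomic sequence forward and then in reverse, whereas a valid fragment aligns once.

The final plan should keep the bench work and downstream analysis as drafted, with the fold-back criterion replaced by this wording: "Fold-backs will be identified after alignment as reads whose insert maps to the same locus in both orientations. Reads with matching terminal UMIs and a single continuous alignment will be retained and deduplicated by cell barcode and insertion coordinates."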